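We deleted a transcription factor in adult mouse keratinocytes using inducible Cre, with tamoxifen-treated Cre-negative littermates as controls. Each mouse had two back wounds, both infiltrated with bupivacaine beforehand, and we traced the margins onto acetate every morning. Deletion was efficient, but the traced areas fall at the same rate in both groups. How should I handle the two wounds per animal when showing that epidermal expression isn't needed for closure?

Average the two wounds so that each mouse counts once. The larger issue is that every wound received bupivacaine. It can impede closure well after the nerve block ends and bring controls level with mutants that would otherwise lag. Healing may still finish at the normal time, and your gene need not act in nerves for this to matter. The evidence is limited and differs among labs, so find out whether it applies to your line.

1. Induce a new cohort and randomise deleted and control mice to bupivacaine or saline, running all arms together. Arrange the same alternative analgesia for everyone with your vet, bearing in mind that systemic drugs can also alter repair.
2. Express each tracing as a fraction of its initial area, and calculate each mouse's trapezoidal area under the curve through day 5.
3. Fit genotype, injection and their interaction, reporting confidence intervals. Look for controls slowing and the genotype gap contracting with the drug.

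For now, say that you detected no difference under local bupivacaine, that masking is possible, and that the epidermal requirement is still an open question.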